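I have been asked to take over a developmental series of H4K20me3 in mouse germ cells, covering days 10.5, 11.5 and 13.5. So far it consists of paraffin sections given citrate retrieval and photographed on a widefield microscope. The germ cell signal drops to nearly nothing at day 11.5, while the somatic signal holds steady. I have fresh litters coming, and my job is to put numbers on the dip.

First I need to know how much of that dip is real. Day 11.5 germ cells can appear to lack this mark after routine fixation, even with citrate retrieval. The steady somatic signal gives me no reassurance, because those cells are spared. Harsher retrieval is tempting, but it is additional fixation that preserves the signal.

I will make cryosections, which would also let me add H3K9me3, an unreliable stain in paraffin. My day 11.5 tissue, at 44–47 somites, gets three hours in ice-cold 4% paraformaldehyde. After thawing the slides and clearing the embedding medium with PBS, I will post-fix for 30 minutes at 37 °C, again choosing 4% paraformaldehyde. Everything hangs on that step. Its support in sections is slim, so at every age I will run a neighbouring slide with only ten minutes at room temperature and see what changes.

Next come a brief PBS rinse, no heat retrieval, and 30 minutes at room temperature in 2% BSA and 5% donkey serum in PBS. Primaries stay on overnight at 4 °C, with OCT4 marking germ cells until I switch to TRA98 at day 13.5. Secondaries and DAPI follow.

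I must also set aside unfixed gonadal regions for spreads, which are more consistent. I will pool them by age, digest for six minutes at 37 °C in a trypsin-like enzyme, and wash in PBS with 5% serum. The cells will dry slowly on slides coated with 1% paraformaldehyde and 0.15% Triton X-100, pH 9.2, before staining.

Holding camera and lamp settings constant, I will compare germ and somatic mean intensities in entire nuclei and in above-background patches over dense DAPI. I won't treat small DAPI foci as loss, since pericentromeres cluster less in germ cells. I expect a clear reduction with signal remaining. Unless spreads and post-fixed sections both come up empty, I will not say the mark disappears.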